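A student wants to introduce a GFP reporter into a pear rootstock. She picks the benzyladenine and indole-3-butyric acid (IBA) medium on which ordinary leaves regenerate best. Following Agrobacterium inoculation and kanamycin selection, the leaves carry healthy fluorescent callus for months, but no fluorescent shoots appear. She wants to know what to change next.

**Why might the usual fix, adjusting the IBA dose, fail?** Infected cells under selection may need different hormones from ordinary leaves, and similar auxins are not interchangeable.

**What should she test instead?** Using inoculated leaves under selection, she should cross several benzyladenine doses with different auxins, including indole-3-acetic acid, at 0.1–0.5 mg/L in 0.1 steps. Each combination stays unchanged from preculture through shoot formation.

**How should she choose?** She should compare independent fluorescent shoots per inoculated explant. The doses rest on limited grapevine evidence, so her pear counts must decide.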